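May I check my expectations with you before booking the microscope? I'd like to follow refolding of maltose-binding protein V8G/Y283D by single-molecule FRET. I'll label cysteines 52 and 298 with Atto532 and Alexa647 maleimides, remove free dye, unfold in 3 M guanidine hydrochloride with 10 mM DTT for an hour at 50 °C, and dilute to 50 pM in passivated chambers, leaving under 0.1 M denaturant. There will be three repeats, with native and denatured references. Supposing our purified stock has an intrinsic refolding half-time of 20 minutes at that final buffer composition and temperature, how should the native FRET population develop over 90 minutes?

At 50 pM, molecules meet too rarely for aggregation to compete, so refolding should be first order. A misleading curve despite good references would have to arise from something that the two end states do not reveal.

One candidate is selective adsorption of the folding intermediate, which could stick even when native protein does not. Its loss would inflate the native fraction and make folding appear faster. Doubling the apparent rate would require loss as fast as folding itself, which is unlikely in well-passivated chambers and would show as a marked fall in the rate of doubly labelled bursts.

Another is the labelling. Hot DTT could remove some maleimide-linked dye, but an hour should leave most molecules intact, and excluding singly labelled molecules turns this into a loss of counts. The dyes could also alter the folding rate if the 20 minutes was measured on unlabelled protein, although surface labels are more likely to cause a modest shift than a different time course. Photobleaching hardly accumulates, since freely diffusing molecules visit the focus only briefly.

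The native population should therefore rise approximately as 1 − exp(−0.035t), with t in minutes. That gives about 29% at 10 minutes, 50% at 20, 75% at 40, 88% at 60 and 96% at 90, relative to the refoldable, doubly labelled population. The native peak should grow at a fixed FRET efficiency as the non-native population shrinks, and the latter may be more compact than the denatured reference. A 90-minute recording is adequate, with time counted from dilution.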